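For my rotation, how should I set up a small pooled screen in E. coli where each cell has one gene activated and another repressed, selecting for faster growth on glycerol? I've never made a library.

I'd use dCas9 with MCP-SoxS and a library plasmid carrying two guides, one for activation and one for repression, both on the same MS2 scaffold. A plain guide seems to outcompete the activating guide for dCas9, and the MS2 version still represses downstream of a promoter. Start with 20 of each, giving 400 pairs, and include two or three nontargeting guides per position to get baselines and single-gene effects.

Place activating guides about 60 to 100 bases upstream of the transcription start, trying several per gene because many fail. Aim repressing guides at the nontemplate strand early in the gene, remembering that downstream operon genes drop too. Repressing glpK should deplete and repressing glpR may enrich, making them useful controls.

Guide competition varies between setups, so first check that a reporter activates equally with and without a nontargeting second guide, lowering that guide's expression if not. Confirm that your glpK guide represses too.

Clone annealed oligos by pooled Golden Gate, one position at a time, after practising on one pair. Electroporate, collect at least 40,000 colonies, and sequence ten to check variety. Move the pool into your dCas9 strain at similar coverage and freeze aliquots.

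Grow three replicates in M9 with 0.4% glycerol, plus glucose controls. Dilute 1:100 before saturation, transferring at least a million cells, and sample at the start and after each of three passages. Longer selections invite spontaneous glycerol mutants.

Sequence both guides in one paired-end amplicon with minimal PCR cycles, then rank enrichment against nontargeting pairs. Rebuild your best hits in fresh cells to confirm them. Below about 50 pairs, individual clones in a plate reader are easier.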